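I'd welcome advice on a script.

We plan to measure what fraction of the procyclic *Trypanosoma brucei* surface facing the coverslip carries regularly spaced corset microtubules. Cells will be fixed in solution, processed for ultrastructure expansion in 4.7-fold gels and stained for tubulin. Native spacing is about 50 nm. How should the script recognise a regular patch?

Flattening from sticking live cells to glass needn't concern you, since you fix in solution.

I would watch instead for a criterion taken from one material and applied to another, because it presumes that they respond alike. A warming chamber set for one mouse strain can overheat a second, so physiologists must measure the animals themselves. Your equivalent setting is the gel factor. It suggests 235 nm, which is probably too short and could make orderly patches fail.

Expanded corsets have a period near 300 nm, apparently sixfold, even with cell length and round axonemes near 4.7-fold, probably reflecting composition. First examine about ten clearly striped patches, searching their Fourier transforms across 190–470 nm. Then have the script look for a peak in a window centred on their mean, probably about 240–380 nm.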